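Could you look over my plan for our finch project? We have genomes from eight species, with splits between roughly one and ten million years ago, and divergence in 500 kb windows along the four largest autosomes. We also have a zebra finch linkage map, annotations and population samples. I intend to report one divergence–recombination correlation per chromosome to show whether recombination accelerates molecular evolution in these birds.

One number could give the wrong sign for much of each chromosome. Large zebra finch chromosomes recombine mostly near their ends. Even slightly faster substitution there can overwhelm an interior in which more recombination goes with slower substitution. I would proceed as follows.

1. Confirm that gene order and broad recombination patterns are conserved, then look for terminal rises in divergence that grow with split age.
2. Where they appear, calculate each pair's covariance over the entire chromosome and over its middle half. Try several boundaries near the start of the rise.
3. Graph both against split time. Use covariance, because correlation's denominator also grows with age. Watch for the full chromosome climbing while the interior sinks below zero.
4. Compare that change with present-day diversity–recombination covariances to assess ancestral population size, and examine exon density and GC content.
5. Bootstrap identical blocks across pairs and report both trends.

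A sinking interior would be compatible with purifying selection, although mutation differences remain possible. Results elsewhere are mixed, so test all four autosomes individually.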